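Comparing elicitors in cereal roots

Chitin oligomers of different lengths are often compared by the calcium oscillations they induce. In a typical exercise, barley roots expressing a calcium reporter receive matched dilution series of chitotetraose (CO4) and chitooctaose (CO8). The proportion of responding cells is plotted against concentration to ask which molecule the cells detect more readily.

Such plots assume that each molecule survives long enough to act at its stated concentration. Roots, however, secrete chitinases, and washing gives no lasting protection. On Medicago roots, the half-life of CO8 can be about 10 minutes. A CO8 treatment thus becomes a changing mixture of shorter chains, obscuring the potency of the intact molecule.

To limit this conversion, incubate roots in the chitinase inhibitor acetazolamide at 1 mM for 30 minutes. Then deliver each oligomer in solution that also contains 1 mM acetazolamide, since protection matters most while the cells are responding. Prepare corresponding uninhibited series at equal pH and solvent concentration, include oligomer-free controls, and report both sets of curves. In Medicago, protection brings CO8-induced oscillations on earlier and lowers the dose required, although it does not abolish degradation.

The benefit in barley needs verification. Examine the bathing liquid over time by MALDI-TOF mass spectrometry, with and without inhibitor. Because acetazolamide also inhibits carbonic anhydrases, check its effect on the response to a non-chitin elicitor. Leave it out when loss is negligible or the aim is the root's natural response, digestion included.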